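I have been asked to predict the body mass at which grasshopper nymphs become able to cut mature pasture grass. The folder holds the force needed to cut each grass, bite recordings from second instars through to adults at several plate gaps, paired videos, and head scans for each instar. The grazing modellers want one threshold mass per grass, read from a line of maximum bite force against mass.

I should locate each instar's best jaw angle before calculating any threshold. Young nymphs gaped widest on the plates, but their optimum might be wider too. Applying an adult curve could then credit them with strength they lack and predict grazing damage too early.

I'll start by correcting the readings for bite direction, contact position and sensor leverage. From the scans, I'll calculate force across angles as length-dependent muscle stress times physiological cross-section, the cosine of pennation and the lever ratio, borrowing muscle constants from a close relative.

The decisive step is fitting the angle of optimal fibre length instar by instar, ideally with eight or more animals within about 25% of each scanned specimen's mass. Regressing those angles on mass will show whether one optimum is defensible. Such a shift has been inferred in just one ant species, so I can't assume its sign.

Then I'll divide each reading by the fraction of peak force its own curve predicts, refit log force on log mass, and solve for each grass's cutting force. I'll label these thresholds as best cases, since a blade may not hold the jaws at their optimum.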